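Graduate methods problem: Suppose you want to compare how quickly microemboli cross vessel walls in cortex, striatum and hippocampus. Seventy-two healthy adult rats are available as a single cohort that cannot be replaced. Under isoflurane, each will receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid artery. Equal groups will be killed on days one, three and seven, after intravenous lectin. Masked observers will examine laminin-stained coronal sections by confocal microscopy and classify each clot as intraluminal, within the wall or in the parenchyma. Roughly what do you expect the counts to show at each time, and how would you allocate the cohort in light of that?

My first expectation is mostly intraluminal clots on day one, more within the wall on day three, and many in the parenchyma by day seven. That would suggest 24 rats per time. But this progression requires the embolus to persist for days while the endothelium envelops it. Plastic microspheres necessarily persist. Fibrin can also extravasate, as I recall from mouse work, but only the fraction that escapes lysis and washout, and these are tiny clots in healthy rats with intact fibrinolysis.

How much loss could I tolerate? If the hippocampus receives about 5% of the injection, that is 500 clots, and sampling a tenth of it gives 50 per rat. With 90% clearance I would count five, and with 99% usually none or one. These are illustrative guesses, but I cannot rule out either for this preparation. Cortex would give more, although the comparison needs all three regions.

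Unequal delivery alone does not worry me, because I can use proportions within each region. Lectin and laminin mark the two boundaries I need, and masking handles observer bias. None of these helps if the clots have gone. Worse, the parenchymal proportion could rise simply because intraluminal clots disappear, so faster lysis in one region would look like faster crossing.

I therefore expect totals well below the injected dose by day one, mostly intraluminal, fewer on day three with some in the wall, and sparse counts on day seven, enriched for extravascular remnants. How sparse is the unknown that decides whether the design works.

The risk of spending an irreplaceable cohort on nearly empty sections is too substantial for me to assign 24 per time now. I would first use nine rats, three each at about two hours, day one and day seven, counting absolute clots per tissue volume in each region. If enough persist, I would divide the other 63 equally among the planned days. If not, I would give them size-matched nondegradable microspheres, accepting that the result then describes the crossing of inert emboli.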